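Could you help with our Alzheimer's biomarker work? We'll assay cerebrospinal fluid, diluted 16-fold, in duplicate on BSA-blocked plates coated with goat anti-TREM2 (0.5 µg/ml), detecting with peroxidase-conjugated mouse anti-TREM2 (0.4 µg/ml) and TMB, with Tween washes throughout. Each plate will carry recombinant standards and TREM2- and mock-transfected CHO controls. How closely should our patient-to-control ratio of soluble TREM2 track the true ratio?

If your ratio came out wrong despite good standards and CHO controls, I would look for something present only in patient fluid. Human antibodies could bridge the goat and mouse reagents, or another protein could cross-react, and mock-transfected cells would reveal neither. A shared background would pull the ratio towards one. For example, background equal to 20% of the control signal would turn a true 1.30 into 1.25.

Even that much is unlikely here. Cerebrospinal fluid contains several hundred times less IgG than serum, and still less IgM, so after your dilution, antibody levels are thousands of times below those in neat serum. A cross-reacting protein would have to bind both antibodies and survive the washes. An occasional bloody sample or one with marked barrier leakage might misread, but would hardly shift a reasonably sized group.

The other blind spot is that recombinant and native TREM2 may respond differently. A constant difference cancels in the ratio, provided their dilution curves are parallel. At roughly a few hundred picograms per millilitre after dilution, samples should be well below capture saturation, with little matrix left to distort them.

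Your ratio should therefore track the true one closely, with assay error of roughly 5 to 10% or less, apart from sampling uncertainty. I would go ahead, mixing patients and controls on each plate and interpolating concentrations from the standard curve. Serial dilution of a few samples and some wells coated with nonimmune goat IgG would provide inexpensive confirmation.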